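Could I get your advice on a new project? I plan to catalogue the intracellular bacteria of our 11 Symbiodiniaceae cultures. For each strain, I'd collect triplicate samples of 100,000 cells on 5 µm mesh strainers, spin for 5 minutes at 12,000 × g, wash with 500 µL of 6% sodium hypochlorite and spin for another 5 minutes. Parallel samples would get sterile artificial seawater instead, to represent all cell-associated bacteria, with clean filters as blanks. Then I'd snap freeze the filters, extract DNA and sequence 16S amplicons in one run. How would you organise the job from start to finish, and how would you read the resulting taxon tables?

If I imagine this catalogue proving wrong despite clean blanks and good seawater samples, I arrive at the bleach wash, since neither control shows what it did to the cells.

Could surface bacteria have persisted? If they outnumbered internal ones a hundredfold, 1% of their DNA surviving would supply half the reads. But 6% hypochlorite is roughly undiluted household bleach, which rapidly attacks mucus, bacteria and DNA itself. I'd expect occasional carryover from clumps, with little chance of it dominating a well-dispersed sample.

Could the bleach instead have destroyed the internal DNA, by rupturing algae or carrying into the extraction? Coccoid Symbiodiniaceae have tough cellulosic walls, exposure is brief, and the spin removes nearly all the liquid. Losing some fragile cells would mainly reduce yield. Losses would have to be extensive to erase the profile, and that would show up as amplification close to the blanks. Neither failure seems likely enough to change the design.

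So I'd go ahead. I'd harvest the strains at a similar growth stage, disperse and count them, and process the 66 samples in bleach and seawater pairs, with blanks for each wash. I'd use fresh bleach, keep contact time constant, and inspect a spare filter for retained, intact cells. Then I'd freeze promptly, extract with bead beating, sequence together, denoise, and remove organelle and contaminant reads.

I'd read the seawater tables as surface plus internal bacteria, and the bleached tables as the operationally intracellular community. Taxa that recur after bleaching, well above the blanks, belong in the catalogue, and those shared across strains form a candidate core. Taxa that drop out are probably external. Because the tables give proportions, I wouldn't subtract one from the other, and I'd use confocal FISH to confirm the location of any taxon central to later work.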